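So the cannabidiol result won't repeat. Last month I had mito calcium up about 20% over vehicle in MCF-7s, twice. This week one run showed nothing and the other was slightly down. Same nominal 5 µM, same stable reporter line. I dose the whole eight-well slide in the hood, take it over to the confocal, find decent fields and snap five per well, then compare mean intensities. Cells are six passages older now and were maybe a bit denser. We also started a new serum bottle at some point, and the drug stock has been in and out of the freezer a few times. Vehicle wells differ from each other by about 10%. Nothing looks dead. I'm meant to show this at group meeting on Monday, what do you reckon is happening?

My best bet is that the cells are seeing a different effective dose, and your assay is too noisy to cope with that. CBD binds heavily to serum proteins and sticks to plastic, so new serum or denser cultures could change what 5 µM delivers. With vehicle wells differing by 10%, two runs at 20% could also have been chance.

Timing is the next suspect. Dosing the whole slide in the hood means each well is imaged at a different delay, while it cools and loses CO2, so you could catch a transient one day and miss it the next. Raw intensity also depends on expression, focus and which fields look decent. The stock comes third, since CBD degrades with light and air, but it's easily replaced. Six passages worries me least.

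Before Monday, I'd do one run dosing on the microscope. Seed at the original density and equilibrate in warm, serum-free HEPES-buffered saline with calcium and glucose. Record two minutes of baseline, add CBD as a 2x solution, and follow the same cells for 15 to 20 minutes, normalizing each to its own baseline. Use two wells each for vehicle, old stock at 5 µM, and fresh stock at 1 and 5 µM, since it will hit harder without serum. Match DMSO or ethanol at 0.1% or less, and finish with 100 µM ATP or 5 µM ionomycin to check the reporter.

If only fresh stock works, switch to single-use aliquots. If both work, suspect serum or timing, and compare serum bottles if any of the old one remains. If neither works but the positive control does, try an earlier vial and a dose range up to 20 µM before dropping it.

On Monday, show all four runs side by side, with one point per well, and call it a preliminary increase that hasn't reproduced. Check your image timestamps first, as last month's delays may simply have been different.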